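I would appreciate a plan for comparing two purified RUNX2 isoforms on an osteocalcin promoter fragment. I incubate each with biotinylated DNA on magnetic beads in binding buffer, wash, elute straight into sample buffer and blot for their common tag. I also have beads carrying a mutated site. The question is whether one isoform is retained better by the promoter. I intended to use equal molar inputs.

Equal molar inputs are right here. Isoforms need separately chosen inputs when they are capturing coactivators from extract, because extra factor can sometimes depress that recovery. Your beads never meet extract, and you measure the factor itself, so that concern does not apply.

Run both proteins at the same few concentrations, including some below saturation, with identical DNA amounts and washes. Load input samples alongside the eluates and keep detection linear. Subtract the mutated-site signal, express retention as a fraction of input, and compare the isoforms across three independent experiments.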